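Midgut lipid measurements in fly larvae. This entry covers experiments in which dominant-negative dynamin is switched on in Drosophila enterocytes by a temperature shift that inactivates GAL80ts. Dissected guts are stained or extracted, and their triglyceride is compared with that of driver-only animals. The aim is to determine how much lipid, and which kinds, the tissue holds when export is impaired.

1. **Plan on roughly 6 hours of induction.** Fat builds up over 3 to 6 hours, then is much depleted by 24, perhaps because absorption also fails. Waiting a day can erase or reverse the difference.
2. **Pilot each stage and diet.** Current timings rest only on second-instar images. Stain with Nile red at 0, 3, 6, 9, 12 and 24 hours, including warmed controls. Adopt the earliest time matching lipophorin knockdown.
3. **Rear at 18°C until just before the harvest stage.** This keeps induction short.
4. **Transfer batches at intervals to food already at 29°C.** Slow warming and dissection queues otherwise alter the exposure.
5. **Assay spare guts before adding internal standard.** Staining cannot predict the triglyceride amount. Report final values per polar lipid.
6. **Stain siblings at collection.** This verifies loading. If it is weak, sample sooner before extending induction.

This time limit does not cover depletion of lipophorin, lipid transfer particle or microsomal triglyceride transfer protein, where retention persists. When comparing with those, examine species proportions alongside totals.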